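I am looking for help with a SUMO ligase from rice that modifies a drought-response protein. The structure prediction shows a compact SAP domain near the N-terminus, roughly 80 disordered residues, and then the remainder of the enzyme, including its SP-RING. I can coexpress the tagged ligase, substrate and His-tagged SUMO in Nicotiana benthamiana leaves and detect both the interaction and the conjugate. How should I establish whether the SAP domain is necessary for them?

Your most informative construct is one missing only the SAP fold. Changing conserved residues is tempting, but a defective domain can impair the rest of an enzyme, perhaps by misfolding or obstruction. Cutting back to the catalytic region risks the same wrong answer, because the disordered residues may contribute to binding.

1. Locate the ends of the fold from the annotation and prediction. Remove that interval, keeping the residues before it and all 80 after it. If the domain turns out to be integral to the larger structure, use validated surface substitutions instead.

2. Infiltrate substrate and His-SUMO with each of four partners: the deletion, wild type, an inactive SP-RING mutant and empty vector. Leaves have their own SUMO machinery, so you need that baseline. Confirm similar ligase and substrate levels.

3. Assess the interaction by co-immunoprecipitation. From separate extracts, purify His-SUMO under denaturing conditions and probe for the substrate.

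4. Interpret each readout individually. Whatever activity the deletion retains does not require SAP under these conditions. A loss could simply reflect a poor construct, so try alternative boundaries and examine folding or self-SUMOylation before claiming a requirement.

5. Extend the map with SAP alone and the catalytic region alone. Binding by the isolated domain shows that it is sufficient, which does not make it necessary. Work out fresh boundaries for any paralog.

6. Introduce point mutations last, at exposed contact residues, to explore what SAP recognizes. If one fails while the deletion works, let the deletion decide whether the domain is needed.

7. Try a related ligase that naturally lacks SAP, if one exists. Test any suspected ligand, such as DNA, independently, since another region might bind it too.

Support for this order of work comes from a small amount of mostly qualitative overexpression data. To learn whether your answer holds in rice, express the deletion at native levels in a mutant line. Other substrates will need their own tests.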